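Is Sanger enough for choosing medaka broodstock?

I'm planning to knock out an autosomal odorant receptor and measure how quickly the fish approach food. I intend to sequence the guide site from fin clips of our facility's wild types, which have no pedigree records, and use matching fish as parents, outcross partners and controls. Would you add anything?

Yes, verify two intact copies. One supposedly wild-type cricket colony carries a period null deletion, and your gene could have something similar. Homozygotes would resemble failed PCRs, while heterozygotes should sequence normally.

An uninjected fish with two alleles in the amplicon passes at that site and can be your calibrator. Test the others by replicate qPCR of the target exon against a single-copy autosomal reference, validating it in your lab because its accuracy isn't established. Confirm ratios around 0.5 or zero with a second exon, and choose breeders and controls from fish around 1.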